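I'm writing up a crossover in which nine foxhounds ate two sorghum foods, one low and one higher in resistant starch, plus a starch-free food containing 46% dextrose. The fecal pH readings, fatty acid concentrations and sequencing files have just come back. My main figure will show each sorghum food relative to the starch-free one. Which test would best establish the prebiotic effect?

Testing against the starch-free food assumes those dogs were well, but that much dextrose can cause diarrhea, probably osmotic. Illness could then explain higher pH, depleted fatty acids and different bacteria.

Experience varies between labs, so check your stool scores first, looking for 3.5–4 (1 is liquid, 5 is hard). If the control caused diarrhea, report that and judge resistant starch only between the sorghum foods, provided both were tolerated. That difference may be slight, even across a fourfold range at low levels. Correcting for fecal water won't repair the control.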